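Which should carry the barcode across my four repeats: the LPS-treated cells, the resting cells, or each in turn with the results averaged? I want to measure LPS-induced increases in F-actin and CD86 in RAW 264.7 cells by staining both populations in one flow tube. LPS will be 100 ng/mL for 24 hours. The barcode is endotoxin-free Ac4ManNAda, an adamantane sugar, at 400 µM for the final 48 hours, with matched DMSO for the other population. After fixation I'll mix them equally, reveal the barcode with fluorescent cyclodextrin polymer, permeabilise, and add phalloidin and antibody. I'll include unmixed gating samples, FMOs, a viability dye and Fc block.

Swapping a label and averaging works for things like dye bias, where the label is added to finished samples and shifts either one by about the same amount. Your label would instead be metabolised by living macrophages for a day before LPS arrives and throughout their response.

Sugar labelling also earned its reputation for being unobtrusive with small tags such as azides, usually at tens of micromolar. You would be using a bulky, hydrophobic adamantane at 400 µM. That could stress the cells or alter surface sialylation, which influences adhesion and receptor signalling. I can't say that it will, but F-actin and CD86 are just the sort of readouts that would move. Endotoxin-free material rules out contaminating LPS, and matched DMSO covers the solvent, but neither covers the sugar itself.

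Suppose it does raise F-actin. Labelling the treated cells would exaggerate the LPS effect, while labelling the resting cells would shrink it. Alternating would cancel an equal shift in both states, but if the sugar primes or blunts the LPS response, part of that bias survives averaging. With two repeats per orientation, you would struggle to distinguish it from day-to-day variation.

The staining side worries me much less. Fc block limits receptor-mediated antibody binding, the viability dye excludes dead cells, and the FMOs and unmixed samples let you place gates. None of those, however, shows how the labelled cells would have behaved without sugar.

You could validate the sugar with a separate experiment, but you only mix the populations after fixation, so nothing requires them to carry a barcode while alive. A covalent dye applied to fixed cells keeps the benefit of a shared staining tube and cannot change a response that has already ended.

Give neither population the sugar. Stain for viability and fix them separately, label one with a low concentration of an amine-reactive fluorescent dye in a channel well separated from your readouts, then quench, wash and mix. Permeabilise and stain as planned, alternating which population gets that dye across the four repeats.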